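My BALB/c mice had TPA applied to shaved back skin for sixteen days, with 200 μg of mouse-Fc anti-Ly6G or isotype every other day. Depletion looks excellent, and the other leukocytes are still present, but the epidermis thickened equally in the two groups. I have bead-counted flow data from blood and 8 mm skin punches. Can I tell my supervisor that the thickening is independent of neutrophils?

First check whether monocytes increased. This antibody can raise them while clearing neutrophils, and they might maintain the thickening. Compare monocytes per microliter and per punch with your inflamed isotype group, using ratios with confidence intervals, since percentages rise through depletion alone. If counts are convincingly steady in both, your reading is reasonable. If either is elevated, repeat with another regimen, such as the weaker rat 1A8, alongside its own control. Verify that it substantially lowers skin neutrophils and leaves monocytes unchanged. Only then would equal thickening argue against a neutrophil contribution.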